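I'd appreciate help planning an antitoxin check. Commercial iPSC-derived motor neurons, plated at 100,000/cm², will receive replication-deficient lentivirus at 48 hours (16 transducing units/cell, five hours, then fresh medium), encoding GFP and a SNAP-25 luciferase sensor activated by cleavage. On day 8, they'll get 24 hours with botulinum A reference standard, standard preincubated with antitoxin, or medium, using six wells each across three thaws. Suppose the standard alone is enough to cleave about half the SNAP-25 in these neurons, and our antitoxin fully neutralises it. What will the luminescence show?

Because cleavage activates this sensor, light output should rise with toxin activity inside the neurons. One concern is that lentivirus might alter differentiation or selectively kill motor neurons. However, commercial cells are already committed to their lineage, and a five-hour exposure at 16 units per cell, followed by six days of recovery, is ordinarily tolerated. All three groups receive the same transduction, so modest losses would affect them alike. Erasing the contrast would require losing most toxin-responsive, sensor-expressing cells, which is unlikely and would be evident from GFP and morphology.

The sensor also need not be cleaved to exactly the same extent as native SNAP-25. Still, a dose cutting half the native protein indicates substantial intracellular protease activity, so a clear response is likely.

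The standard alone should therefore give luminescence clearly above the medium control, while the standard preincubated with antitoxin should read at about the medium level, because neutralised toxin does not reach the sensor. That baseline will probably be above zero, owing to background from uncleaved sensor. Absolute brightness may vary between thaws, but this pattern should hold within each.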